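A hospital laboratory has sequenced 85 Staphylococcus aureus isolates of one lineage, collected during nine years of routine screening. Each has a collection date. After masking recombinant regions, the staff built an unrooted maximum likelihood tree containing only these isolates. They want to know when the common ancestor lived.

Under a strict clock with rate μ, a branch lasting t years acquires l ~ Poisson(μt) substitutions. The log-likelihood is therefore Σ[l log(μt) − μt − log(l!)], summed over branches. Moving the root changes these terms, so root and dates should be estimated together.

Root-to-tip regression, used by TreeTime and rtt, instead treats overlapping paths as independent. It can misplace the root, forcing durations that contradict the counts even under a perfect clock.

With branch lengths in substitutions, run BactDating's `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or use treedater or LSD with root search enabled.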